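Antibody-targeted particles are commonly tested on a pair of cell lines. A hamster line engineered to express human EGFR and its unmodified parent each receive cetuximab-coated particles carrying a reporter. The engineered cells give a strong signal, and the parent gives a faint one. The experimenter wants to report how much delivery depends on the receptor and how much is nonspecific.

Most people would first subtract the parental signal as background. Yet cetuximab, which misses mouse EGFR, may recognize hamster EGFR. Instead, test both lines with and without excess free cetuximab, added an hour early and kept present. After subtracting vehicle blanks, take each line's blocked signal as its background and unblocked minus blocked as receptor-dependent delivery. A parental signal around 1% of the engineered signal can be mostly blockable, which barely affects corrected delivery but greatly inflates the nonspecific estimate. Evidence that hamster EGFR is responsible is limited, so confirm by knockdown.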